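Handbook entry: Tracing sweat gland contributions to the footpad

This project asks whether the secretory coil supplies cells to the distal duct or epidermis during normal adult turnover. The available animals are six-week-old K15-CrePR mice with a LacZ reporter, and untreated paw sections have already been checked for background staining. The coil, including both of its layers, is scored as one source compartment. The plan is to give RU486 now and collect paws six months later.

Use adult induction as planned. In mature glands, K15-CrePR marks myoepithelial as well as luminal cells, which is why luminal-only tracing calls for dosing on postnatal days 5–9. Here the source is the whole coil, so both populations are wanted.

1. Give RU486 daily for sixteen days, starting at about six weeks. This should provide coil labeling that lasts beyond six months.
2. House age-matched vehicle controls separately. They reveal recombination that occurs without the drug.
3. Collect baseline paws shortly after treatment. Labeling patterns vary between labs, so verify that both coil layers are marked and that the distal duct and epidermis are clear.
4. Age the remaining mice for six months without RU486, so that later label can be related to the starting population.
5. Score coil, duct and epidermis separately against baseline and vehicle controls. New label outside the coil, beyond what these explain, supports a coil contribution.
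6. Attribute any contribution to the coil as a whole, because this design cannot identify which layer supplied it.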